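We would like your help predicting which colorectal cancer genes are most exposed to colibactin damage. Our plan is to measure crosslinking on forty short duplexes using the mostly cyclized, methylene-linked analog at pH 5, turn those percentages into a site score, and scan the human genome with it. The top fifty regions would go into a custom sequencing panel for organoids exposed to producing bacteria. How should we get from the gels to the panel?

Settle whose preferences the score describes first, because every region you buy depends on it. On short duplexes, your analog at pH 5 robustly crosslinks GC-centered sites that bacterial colibactin at pH 7.4 virtually spares. Your scan could therefore promote the wrong regions.

Take an AT-rich site and a copy with both central pairs changed to GC. Test them with your producing bacteria and an isogenic nonproducer, and with the analog and vehicle in both pH 5 buffer and bacterial medium. Use subsaturating doses. Calculate 100 × crosslinked intensity / (crosslinked + uncrosslinked intensity) from denaturing gels, then rank the sites within each agent. If the lost central charge is responsible, as I expect, changing the buffer will not restore colibactin's ranking.

Should the rankings agree, extend to central, reacting and flanking substitutions and map the reacting bases before accepting the analog. Otherwise, measure all forty duplexes with the bacteria. Fit your score to those percentages, scan the genome, and order the panel from that list, treating its regions as predictions for the organoids to test.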